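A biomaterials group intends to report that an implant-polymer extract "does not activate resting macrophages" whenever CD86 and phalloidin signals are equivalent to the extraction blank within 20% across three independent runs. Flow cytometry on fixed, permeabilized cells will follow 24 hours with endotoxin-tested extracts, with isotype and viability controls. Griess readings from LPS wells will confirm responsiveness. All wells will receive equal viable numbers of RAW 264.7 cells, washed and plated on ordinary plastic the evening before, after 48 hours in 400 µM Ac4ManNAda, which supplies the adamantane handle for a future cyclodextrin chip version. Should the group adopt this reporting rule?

CD86 and actin remodeling work as activation markers because untreated macrophages start low and have room to respond. Equivalence to a blank supports a claim about resting cells only if the blank cells are resting. Are these?

They will have spent 48 hours in 400 µM of an acetylated, adamantane-bearing sugar. Such labeling is usually treated as innocuous on the basis of small tags, such as azides, at tens of micromolar. Here the dose is roughly ten times higher and the group is bulky and hydrophobic. Metabolic stress or altered surface sialylation could shift CD86 and the cytoskeleton before any extract arrives. That is a risk rather than a certainty, but washing and one night on plastic cannot be assumed to reverse it.

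Does treating every well alike solve this? It makes the comparison fair, but if the baseline is already raised, an activating extract might add less than 20% and pass. Three runs would simply repeat that compression.

Would the controls notice? Endotoxin testing addresses contamination, isotypes address nonspecific antibody binding, and viability controls guard against differences caused by cell death. None compares labeled cells with untouched ones. The Griess reading comes closest, but partly activated macrophages can still make abundant nitrite after LPS, so it does not establish that CD86 or phalloidin has room to rise.

What does the labeling contribute in return? There is no cyclodextrin on ordinary plastic, so the handle has nothing to bind. It serves only a future chip, and omitting it saves two days while removing the doubt.

The group should not adopt the rule for the protocol as written. It should run the assay on unlabeled RAW 264.7 cells and put the existing LPS wells through the same staining. If LPS moves both signals clearly beyond the 20% margin, the rule is reasonable, with the claim tied to those markers at 24 hours. If either fails to move, equivalence on that marker should not count as evidence of nonactivation.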